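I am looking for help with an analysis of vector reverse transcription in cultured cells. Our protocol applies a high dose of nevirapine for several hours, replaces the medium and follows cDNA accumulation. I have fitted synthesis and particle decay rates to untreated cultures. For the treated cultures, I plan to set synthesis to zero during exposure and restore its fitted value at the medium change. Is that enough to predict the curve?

These curves arise from the particles that survive the pause and the rate at which they work afterward. Your model covers survival but assumes that the rate recovers instantly, so it will probably overshoot. Predict a flat or gently rising stretch for the first few hours.

Even slight drug retention could matter. The relative rate is about 1/(1 + C/K), where C is the remaining concentration and K is near 0.1 μM. Keeping 1% of a 10 μM dose would halve synthesis. However, the actual cause is unsettled, and the evidence covers few conditions.

Collect untreated, pulsed and continuously treated series with the same medium changes. Quantify early and late products at removal, hourly and at a distant endpoint, dividing all by one untreated reference. Check when the pulsed series pulls away from continuous treatment and whether it reaches the initial untreated slope.

Inspect the residuals after removal separately. If predictions run high, try a recovery lag or a permanently inactive fraction, using the endpoint to distinguish them. Validate the revision on a pulse schedule you did not fit.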